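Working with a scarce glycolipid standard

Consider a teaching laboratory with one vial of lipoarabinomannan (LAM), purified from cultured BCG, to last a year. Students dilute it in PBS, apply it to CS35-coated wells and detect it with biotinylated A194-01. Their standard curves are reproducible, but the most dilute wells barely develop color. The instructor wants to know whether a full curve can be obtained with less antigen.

Convention keeps LAM native to preserve multivalent aggregates, but this retains succinate and other esters that probably mask many terminal epitopes. Instead, incubate a portion in 0.25 N NaOH, initially for two hours at 37 °C, then neutralize and desalt it. Expect saturation with about one-eighth to one-tenth as much antigen. The accompanying loss of anchor lipids impairs direct coating of polystyrene, yet brings no net disadvantage when an antibody holds the LAM. Because support extends only to this pair in buffer, verify the shift against native material at equal carbohydrate concentrations.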